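A component engineered to be inactive may work just well enough to register in a sensitive assay. In brain mapping, a tracer should enter only neurons whose receptor gene has been deliberately unlocked. Traces of receptor, probably made from the locked gene, admit it to nearby cells as well, and these masquerade as local connections. Any designed zero therefore needs measuring.

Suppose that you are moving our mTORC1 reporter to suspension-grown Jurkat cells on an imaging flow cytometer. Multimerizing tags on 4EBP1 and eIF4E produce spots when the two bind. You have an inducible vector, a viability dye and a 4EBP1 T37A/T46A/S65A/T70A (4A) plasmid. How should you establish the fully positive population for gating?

This calls for a standard that has wholly escaped regulation, and small edits may leave enough regulation to move a sensitive readout. The four mutations are the lock here, and lingering mTORC1 control is what slips past it. Your standard would read low, so partly inhibited cells would pass as fully inhibited. Tracing background can be subtracted, but a false ceiling needs replacing.

In adherent lines, 4A can still gain puncta when mTORC1 is inhibited, probably through unmapped sites. Results are inconsistent between labs, so treat this as a suspicion to check in Jurkat cells.

1. Make 4EBP1 with all serines and threonines changed to alanine.
2. Establish a Torin1 treatment on wild type, starting at 50 nM for twelve hours.
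3. Run both mutants with Torin1 and vehicle, comparing cells of matched fluorescence.
4. Set the gate using a construct that scores equally high under both treatments.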